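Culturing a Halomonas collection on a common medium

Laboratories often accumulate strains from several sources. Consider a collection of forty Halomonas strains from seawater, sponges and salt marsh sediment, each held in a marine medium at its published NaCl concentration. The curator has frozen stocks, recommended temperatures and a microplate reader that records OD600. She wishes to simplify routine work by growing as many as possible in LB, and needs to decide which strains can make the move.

Use LB containing 8% NaCl as the first choice and LB containing 2% as the alternative, even for strains described as preferring little salt. Published salt requirements do not transfer reliably between base media and are frequently higher in LB. Reproducing the published concentration therefore exaggerates the number of strains needing special media. When a strain listed at 2–5% fails in this way, raising NaCl to 8% is enough about three times in four. Why this happens is unresolved.

Dissolve 10 g tryptone and 5 g yeast extract per litre, and bring total NaCl to 80 g or 20 g, allowing for salt in any commercial mixture. The two media may be tested in turn or together. Incubate at whichever of 28 °C and 37 °C better approximates the recommended temperature.

Raise the inoculum in the medium under test, and check viability in the original medium. Many sound cultures show nothing overnight, so a frozen stock is scored negative only after 14 days. Include every strain, as 16S similarity says little about the outcome.

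Next, dilute into replicate wells at OD600 0.05 and subtract a blank specific to each medium and salinity. Follow the cultures into stationary phase, which generally takes two to six days. Obtain the growth rate μ by fitting ln(OD600) = a + μt to an exponential interval of at least two hours. Select the salt level on both μ and maximum OD600. Rates tend to be alike on average, whereas density is often around a quarter greater at 8%.

Verify rescued strains by a further passage in the same medium, and always report base and salt together. Those failing at the published level, 2% and 8% remain in their original medium. A nutritional requirement is established only when the added component restores growth.

These starting conditions rest chiefly on turbidity measurements and may give poorer growth than the recommended medium. Intermediate salinities or magnesium may also succeed, which additional wells can check.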